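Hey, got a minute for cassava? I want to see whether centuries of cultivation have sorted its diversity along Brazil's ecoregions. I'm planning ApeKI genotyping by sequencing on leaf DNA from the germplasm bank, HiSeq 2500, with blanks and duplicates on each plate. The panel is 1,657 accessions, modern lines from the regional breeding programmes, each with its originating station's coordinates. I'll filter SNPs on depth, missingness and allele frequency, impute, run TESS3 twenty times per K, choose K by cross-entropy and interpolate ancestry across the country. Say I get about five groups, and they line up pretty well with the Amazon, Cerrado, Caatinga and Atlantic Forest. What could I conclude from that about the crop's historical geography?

You could conclude very little about its historical geography, I'm afraid. You would have shown that modern breeding material is structured by region, but this panel can't tell you whether centuries of cultivation or a few decades of breeding produced that structure.

The difficulty is that all your accessions are breeding lines, placed at their stations. If they were a small minority among landraces, you could drop them and see whether the pattern held, but here nothing would be left. Each programme tends to cross a limited set of parents and select among their related offspring, which is enough to create a genetic cluster. Because the programmes serve different regions, those clusters would line up with ecoregions even if the founders came from elsewhere. Breeders may well have started with local landraces, so some old signal could survive, but both histories predict the map you describe.

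The coordinates strengthen the effect. TESS3 encourages nearby samples to share ancestry, and you'd be stacking many relatives on a handful of points. Interpolation then spreads each station's ancestry across large areas you never sampled. Your blanks, duplicates and repeated runs can establish that the clusters are reliable, but they can't date them.

For the historical question, I'd go back to the bank's passport data and choose farmer landraces with original collection coordinates, favouring older collections and spreading sites within each ecoregion and across its boundaries. Collapse clonal duplicates and thin close relatives, then check that the groups also appear in a nonspatial analysis such as PCA. Test whether ecoregion explains differentiation beyond geographic distance alone. You can project the breeding lines onto that structure afterwards to see what each programme drew on.

If the panel is already fixed, present it as a study of diversity within and between Brazil's breeding programmes, which would be useful for choosing parents.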